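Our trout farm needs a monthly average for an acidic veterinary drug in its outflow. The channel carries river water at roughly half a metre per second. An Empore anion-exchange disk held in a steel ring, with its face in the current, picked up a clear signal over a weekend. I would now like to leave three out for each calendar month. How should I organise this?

A successful weekend says little about surviving a month. Unprotected disks in such currents may begin deteriorating around day seven, making handling and extraction difficult. Use them only for presence checks lasting one to four days.

Put a 0.2 µm polyethersulfone membrane over each monitoring disk, then measure uptake over time at a known drug concentration. Schedule replacements within the straight part of that curve, since some compounds get halfway to equilibrium in six days despite the cover. Neither timing is established for your drug and channel, so also inspect spare disks exposed there.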